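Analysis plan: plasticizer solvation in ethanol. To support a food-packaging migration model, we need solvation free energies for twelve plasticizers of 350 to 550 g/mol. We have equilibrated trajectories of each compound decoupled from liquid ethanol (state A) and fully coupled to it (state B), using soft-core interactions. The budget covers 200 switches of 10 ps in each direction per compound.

Linear coupling can leave solvent inside a large, growing solute until late in the switch, when expelling it wastes work. We will therefore combine the soft-core potentials through enveloping distribution sampling:

U = −(sβ)⁻¹ ln[(1−λ)exp(−sβU_A) + λexp(−sβ(U_B−E))], with β = 1/kT.

Each end state supplies the mean μ and standard deviation σ of ΔU = U_B − U_A, checked for domination by singular overlaps. We will set E = (1−λ)μ_A + λμ_B and s = αkT/(|μ_A−μ_B| + 2σ_A + 2σ_B), starting at α = −10.

The negative sign and moving offset are essential. Trapped ethanol holds ΔU above the target E, which strengthens coupling and opens the cavity sooner.

We will ramp λ linearly both ways, count the changing offset in the work, apply the Bennett acceptance ratio, and add E(1) to the A-to-B estimate.

Molecular support for this approach comes from water and one force field. Before production in ethanol, we will therefore compare mean dissipation, (⟨W_forward⟩ + ⟨W_backward⟩)/2, with a linear pilot. Switches will be lengthened if forward and negated backward work barely overlap.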